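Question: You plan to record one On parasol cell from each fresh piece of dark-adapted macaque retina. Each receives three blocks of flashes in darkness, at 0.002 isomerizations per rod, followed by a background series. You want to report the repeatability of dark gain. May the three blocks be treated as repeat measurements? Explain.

Model answer: Bleaching is no concern, since each flash activates one pigment molecule per five hundred rods.

Successive tests on living material are comparable only if it has not been conditioned differently before each. Bacteria diluted to equal density, for instance, make different amounts of biofilm depending on whether their starter was shaken.

The retinal counterpart is background light, which appears to weaken the nonlinear suppression of dark responses. Dark blocks placed between backgrounds can thus read high, and drift there is tracked near 0.05 isomerizations per rod per second.

That requires an earlier background. Here all three blocks precede the series, and no previous cell has been studied in the tissue. Treat them as repeats: subtract preflash baselines, divide by flash strength, and report each cell's mean and spread.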